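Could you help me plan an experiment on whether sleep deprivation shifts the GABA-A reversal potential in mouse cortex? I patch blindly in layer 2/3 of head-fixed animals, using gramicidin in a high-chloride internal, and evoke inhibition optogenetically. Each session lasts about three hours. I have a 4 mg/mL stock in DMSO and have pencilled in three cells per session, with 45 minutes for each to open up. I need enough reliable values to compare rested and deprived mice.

Change the 45 minutes first, because it will limit how many cells enter your comparison. With the preparation below, usable patches perforate within about 10 minutes. Those still above 100 MΩ at that point reportedly never become usable, so your schedule spends an extra 35 minutes on every failure.

1. Just before recording, bring your internal (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C. Add stock to give 80 μg/mL gramicidin, vortex for 40 seconds, sonicate for 20 seconds, and back-fill.
2. Start a clock when the gigaseal forms, and log the response to a −10 mV step every 30–60 seconds.
3. Compute series resistance as Rs (MΩ) = 10 / peak transient (nA). Do this for both the measured peak and an exponential fit extrapolated to step onset, and average the two.
4. Begin your light protocol when Rs plateaus below 100 MΩ. If it is above that at 10 minutes, take a new pipette, even if it is creeping down.
5. Judge integrity from the reversal potential. A twentyfold drop in Rs over minutes is normal, whereas an abrupt, sustained move of the reversal toward 0 mV signals rupture. Break in deliberately at the end, when an intact patch should show that move.
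6. Keep online compensation off, since large currents in vivo can make it promote rupture. Before estimating reversals for your comparison, correct voltages with Vm = Vcommand − 0.9 × I × Rs, using mV, nA and MΩ.

The deadline is one laboratory's working experience, and weaker solution, a gramicidin-free tip, cooler tissue or another cell type may need longer. Plot Rs over time for your first attempts, failures included. If most fail, make new solution before changing the wait. If good patches only just meet the deadline, follow a few slow ones, and lengthen it only if they give usable data.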